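A baseline with effects of its own distorts everything measured against it.

A fungus whose gene has been put under an off switch may be partly defective while the gene is still on, despite growing normally. Comparing on with off then understates the gene's role.

Likewise, a published "neutral" insert in an RNA splicing reporter may carry an overlooked motif that suppresses a splice site. Beside it, true suppressors look idle. In both cases, normality is assumed.

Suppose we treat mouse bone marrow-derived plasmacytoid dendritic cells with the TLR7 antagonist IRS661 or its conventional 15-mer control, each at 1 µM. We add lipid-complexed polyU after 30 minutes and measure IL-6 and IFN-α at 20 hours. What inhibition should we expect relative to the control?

Again the reference has itself been manipulated, so it may have shifted.

| Case | Reference | False reassurance |
|---|---|---|
| Fungus | Switchable strain | Normal growth |
| Splicing | Neutral insert | Published use |
| Dendritic cells | 15-mer | Little change in polyU-driven IFN-α |

The direction has to be learned separately. On one laboratory's evidence, the 15-mer at 1 µM induces both cytokines alone and increases polyU-driven IL-6. Expect IL-6 inhibition to be exaggerated, even if IFN-α looks sound.

Use 1 µM of a fully phosphorothioated 20-mer scramble of IRS661 instead. Test vehicle, scramble and antagonist in medium, with lipid alone and with complexed polyU. Accept the scramble only if both cytokines stay at baseline without agonist and match vehicle with it.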